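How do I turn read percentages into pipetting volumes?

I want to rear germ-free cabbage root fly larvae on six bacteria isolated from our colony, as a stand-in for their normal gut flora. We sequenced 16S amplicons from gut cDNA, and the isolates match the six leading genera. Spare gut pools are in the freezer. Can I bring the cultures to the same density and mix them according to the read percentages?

Best answer: Sequence DNA from those spare pools first. You mix cells, but cDNA reflects ribosomes, whose number per cell varies. It can exaggerate the leading genus or promote another, and useful strains in the wrong ratios can give lower survival than no bacteria.

Divide each member's mean DNA abundance by the total for all six, then use those volume fractions with suspensions of equal viable density.

Evidence is limited and varies between labs, so check survival and weight in replicate dishes against both germ-free larvae and larvae given the natural community.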